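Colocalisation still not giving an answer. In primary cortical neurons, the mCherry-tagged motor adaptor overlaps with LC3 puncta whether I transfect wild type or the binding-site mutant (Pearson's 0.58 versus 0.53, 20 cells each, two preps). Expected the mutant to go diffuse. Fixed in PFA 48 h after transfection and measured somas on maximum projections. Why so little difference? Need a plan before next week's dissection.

My best bet is the measurement: projecting a thick soma makes even diffuse mCherry correlate with LC3. In order of likelihood:

1. Projection hides the difference. Reanalyse single planes from your existing stacks, measuring mCherry at LC3 puncta relative to adjacent cytoplasm. If only wild type is enriched, you have your answer.
2. Overexpressed mCherry accumulates in autolysosomes. Suspect this if mutant puncta are LAMP1-positive and increase with expression. Use a quarter of the DNA, fix at 24 hours and include mCherry alone.
3. The mutant is still recruited, perhaps by dimerising with endogenous adaptor. If enrichment persists at low expression, confirm lost binding by co-IP, then try knockdown with resistant constructs. For a LIR point mutant, include all six LC3 and GABARAP proteins in the co-IP, as it can lose LC3B yet still bind others.

Next week, also image axons, ideally live with GFP-LC3, where comigration is much easier to score.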